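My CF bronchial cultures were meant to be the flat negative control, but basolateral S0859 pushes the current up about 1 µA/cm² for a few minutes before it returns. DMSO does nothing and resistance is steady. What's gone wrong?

Probably nothing has gone wrong. In human bronchial cultures, S0859 can cause a small, transient rise in current that doesn't need CFTR, so CF cultures needn't be flat. Your steady resistance and clean vehicle control fit a real response to the drug.

My first guess is a brief calcium-activated chloride current, since the rise is sensitive to CaCCinh-A01, though the channel's identity isn't settled. Less likely, especially if amiloride is already present, S0859 shifts intracellular pH, briefly changing basolateral potassium conductance and the driving force for sodium absorption. It inhibits monocarboxylate transporters as well as sodium bicarbonate cotransport, so this needn't be on target.

To tell them apart, pretreat sister inserts with apical amiloride at 100 µM, alone or with CaCCinh-A01, and see which removes the bump. Titrate the blocker, as suppression may be incomplete, or use Ani9 at 10 µM to test TMEM16A more selectively. Then try bicarbonate-free HEPES buffer without CO₂. If the response persists there, it is unlikely to involve bicarbonate transport.

You can still use these cultures as your control, since their current returns to baseline, without the sustained inhibition you're looking for in non-CF cells. Expect the bump in those too. Measure both at the same point after the transient has passed, around 15 to 20 minutes, and report the bump separately. If it gets in the way, add S0859 20 minutes before forskolin and compare with vehicle-treated inserts.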